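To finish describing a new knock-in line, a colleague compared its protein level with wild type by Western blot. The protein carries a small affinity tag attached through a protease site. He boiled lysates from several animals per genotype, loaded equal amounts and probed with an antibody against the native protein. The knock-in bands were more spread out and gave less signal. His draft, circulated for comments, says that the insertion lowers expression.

The draft may be reporting a loss of protein that never happened. Even a small tag can spread a band and weaken its signal at normal abundance, and adding animals will not remove that bias.

He should incubate undenatured aliquots of both genotypes with and without the protease, verify complete cleavage and blot them together, probing the retained portion. Abundance should come from the loading-normalized ratio of knock-in to wild type after cleavage. If that ratio returns to about one, the deficit was an artifact. If it remains low, his claim is probably right.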